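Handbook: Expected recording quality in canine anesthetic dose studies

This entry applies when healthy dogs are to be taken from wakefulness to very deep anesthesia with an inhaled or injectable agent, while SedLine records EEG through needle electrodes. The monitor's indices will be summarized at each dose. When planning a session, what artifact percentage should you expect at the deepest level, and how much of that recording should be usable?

1. Be prepared for either a high or a low value. A motionless dog does not guarantee low artifact, because the monitor can flag heavily suppressed EEG while the muscles are quiet.

2. Set rough expectations. Very deep sevoflurane can average around 50%, well above awake values and with wide scatter. Isoflurane and propofol average about 5% or less at peak suppression, below awake values, though flat isoflurane EEG is sometimes flagged. This contrast is unexplained and could reflect the drug, degree of suppression, recording conditions or individual dogs.

3. Judge depth from the waveform, suppression ratio and muscle activity together, since low artifact does not rule out heavy suppression.

4. Compare flat and continuous stretches within each dog, with muscles quiet and needles untouched. Artifact that repeatedly rises with flattening and falls with returning activity means a cutoff would delete deep periods. High readings in both call for an electrode and interference check. Low readings in both mean suppression is escaping the flag.

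5. Count genuine suppression as usable, because it is the state you set out to measure. Remove movement and confirmed electrode faults.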